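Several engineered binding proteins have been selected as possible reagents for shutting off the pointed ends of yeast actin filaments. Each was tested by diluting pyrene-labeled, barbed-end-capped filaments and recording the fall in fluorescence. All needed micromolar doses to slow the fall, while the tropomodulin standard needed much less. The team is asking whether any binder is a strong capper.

Titrate every binder and tropomodulin against growing pointed ends, beginning in the low nanomolar range. The reason follows from an end's net velocity:

v = k_on·[monomer] − k_off.

After deep dilution the first term nearly vanishes, so the existing traces mainly report k_off. A binder that obstructs incoming monomers without retaining terminal subunits could look feeble there, yet stop growth at a hundredth of the dose.

To make the first term dominate, add 2 µM monomers (8% pyrene-labeled) in polymerization buffer to seeds preincubated with binder. Use 0.8 µM F-actin with 8 nM capping protein as seeds. With seed number fixed, initial slope is proportional to v.

At binder concentration c, let occupancy be θ = c/(K + c). Free ends grow at relative speed 1 and occupied ends at 1 − A. The slope divided by its binder-free control is then

r = (1 − θ) + θ(1 − A) = 1 − A·c/(K + c).

Extend the doses until they bracket K, and report this apparent dissociation constant beside the disassembly midpoint. Such gaps are documented for just one family in vitro, so each binder needs its own measurement.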